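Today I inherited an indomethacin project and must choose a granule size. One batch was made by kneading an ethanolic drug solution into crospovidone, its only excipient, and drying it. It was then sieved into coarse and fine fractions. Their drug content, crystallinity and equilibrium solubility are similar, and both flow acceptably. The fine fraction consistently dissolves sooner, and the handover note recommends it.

Similar solubility with different release makes me ask whether drug solution was dried with microcrystalline cellulose. That can accelerate or retard dissolution, inconsistently between labs, so I would check such a product against a dry blend and one with the cellulose added last.

But this batch contains only drug and crospovidone, leaving no cellulose step to move. Smaller granules offer more exposed surface and shorter diffusion paths, which fits the result. I will accept the recommendation, specify the finer sieve cut and proceed to routine stability testing.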